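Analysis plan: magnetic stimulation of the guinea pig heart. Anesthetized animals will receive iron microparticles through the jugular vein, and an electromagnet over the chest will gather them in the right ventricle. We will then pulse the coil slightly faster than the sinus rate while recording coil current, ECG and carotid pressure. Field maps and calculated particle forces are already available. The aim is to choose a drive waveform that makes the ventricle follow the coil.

The primary waveform will use 30–60 ms square pulses, with the field fully off for the remaining, longer part of each cycle. Candidates will be ranked by synchronized pressure beats, since calculated force cannot establish capture. Loose particles apparently need to relax away from the wall before they can strike it again, so a holding current or brief gap can preserve the deposit while nearly abolishing pacing. We will therefore accept some washout and runs lasting only seconds. Because the evidence is limited, any failed candidate will be followed by the primary waveform without reinjection. Recovery will implicate the failed waveform.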